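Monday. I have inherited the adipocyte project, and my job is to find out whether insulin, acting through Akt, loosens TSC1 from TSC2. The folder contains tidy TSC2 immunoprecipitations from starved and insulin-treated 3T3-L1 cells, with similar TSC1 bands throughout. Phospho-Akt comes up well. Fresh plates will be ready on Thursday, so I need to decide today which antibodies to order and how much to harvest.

Which complexes do I actually need to see? I need those on Akt, and they may be under 1% of the total. Even if half of them shed TSC1, a TSC2 pulldown would lose at most about 0.5% of its TSC1. The old blots could never have resolved that.

So I will make Akt the bait, using pan-Akt because a phospho-specific antibody would capture little from starved cells. I will harvest milligrams per condition and pilot 1% Triton X-100 with 1% deoxycholate and phosphatase inhibitors. Dividing the fraction of TSC2 recovered by the fraction of Akt recovered will estimate the bound share, though washing losses will make it low.

Then I will blot all three proteins beside IgG controls and inputs. I am looking for TSC1/TSC2 to drop while TSC2/Akt stays level. Both subunits fading together would only mean less binding.

Support for this approach is mostly semiquantitative blotting from one laboratory, so I want independent repeats in our cells, a parallel TSC2 pulldown, and an Akt inhibitor to test whether any shift requires activity.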